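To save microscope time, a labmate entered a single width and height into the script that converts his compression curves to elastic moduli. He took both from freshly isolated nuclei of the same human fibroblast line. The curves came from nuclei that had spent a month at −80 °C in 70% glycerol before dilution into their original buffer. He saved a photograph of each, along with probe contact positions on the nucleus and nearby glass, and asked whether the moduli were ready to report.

The curves need refitting. Despite dilution, such stocks can stay shrunken by around a quarter in width and a third in height, making his assumed strains and contact areas wrong. He should halve each nucleus's mean photographed width to get R and subtract the contact positions to get its height h. The contact radius √(R(2R − h)) then goes into a two-plate model with adhesion. Even corrected moduli describe stored nuclei and should be compared with similarly stored samples. Shrinkage is poorly characterised across lines, so he should also measure a fresh control.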